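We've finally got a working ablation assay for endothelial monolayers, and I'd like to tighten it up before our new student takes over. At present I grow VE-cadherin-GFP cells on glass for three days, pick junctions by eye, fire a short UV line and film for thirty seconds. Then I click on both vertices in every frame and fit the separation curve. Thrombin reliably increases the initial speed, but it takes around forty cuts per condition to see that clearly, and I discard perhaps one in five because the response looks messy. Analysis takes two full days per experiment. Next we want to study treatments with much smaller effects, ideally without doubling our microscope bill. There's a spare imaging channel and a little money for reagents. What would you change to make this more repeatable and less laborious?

I'd automate the tracking and standardise which junctions you cut. The first saves most of the labour, and the second should reduce the scatter at no microscope cost.

- Replace clicking with a kymograph along the junction, or click both vertices once and track them by template matching in Python. Validate this against an old thrombin dataset.
- Take initial speed from a straight line over a fixed early window, since full curve fits are often poorly constrained. Try five to ten frames per second, with two seconds before firing and ten after, keeping thirty if you need the plateau.
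- Choose straight, continuous junctions within a set length range, cut at the midpoint, and space cuts several cells apart. Linear and jagged VE-cadherin junctions differ mechanically, so record the proportions if treatment changes them.
- Fix seeding density, coating, passage range and time since feeding. Hold 37°C and cut within a set window after dosing, because thrombin's effect changes over minutes.
- Use the spare channel for a far-red membrane stain such as CellMask Deep Red, which can help reveal blebbing and retraction. If you suspect cell damage, propidium iodide is the more direct test. I'd avoid SiR-actin, which can stabilise actin and alter the mechanics.
- Write down exclusion rules, such as bubbles, failed cuts and lost focus, apply them blind, and report the counts per condition. Check laser focus and cutting threshold each session.

Before the handover, use your existing data to compare variation between cuts, dishes and days. If dishes or days dominate, do perhaps fifteen cuts per dish across more independent cultures, always with a same-day vehicle control, and treat the culture as the replicate.

Halving the effect size takes roughly four times the data at the same noise, so pilot a low thrombin dose, with 10 µM Y-27632 as a low-tension control. If that dose is undetectable, screen treatments by phospho-myosin staining and save ablation for the best candidates.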